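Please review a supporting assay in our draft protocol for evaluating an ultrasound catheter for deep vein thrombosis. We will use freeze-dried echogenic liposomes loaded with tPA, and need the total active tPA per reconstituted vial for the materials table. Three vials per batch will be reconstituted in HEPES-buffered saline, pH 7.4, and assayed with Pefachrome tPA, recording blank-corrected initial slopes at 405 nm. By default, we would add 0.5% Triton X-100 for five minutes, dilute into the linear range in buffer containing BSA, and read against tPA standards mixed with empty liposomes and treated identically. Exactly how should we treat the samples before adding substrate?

For the slope to report total active tPA, we need the substrate to reach all the enzyme, and we need that enzyme to behave as it does in the standards. Access is the weaker point, because our standards have tPA outside the liposomes from the start. If some loaded vesicles survived the detergent, or resealed on dilution, they could hide enzyme and we would underestimate the vial content despite a perfect standard curve.

How plausible is that? At 0.5%, Triton is about 8 mM, roughly thirty times its critical micelle concentration, and we add it before diluting. Ordered, cholesterol-rich membranes can resist complete solubilisation, but we only need them opened, which takes less detergent, and five minutes is ordinarily ample. Any vesicles that re-form on dilution would enclose a tiny fraction of the solution and recapture very little enzyme. Hidden tPA is therefore unlikely to matter.

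Next we ask whether the treatment changes the signal. Triton or lipid could shift tPA activity, but our standards contain empty liposomes and receive the same treatment, so that effect is calibrated out. BSA limits adsorption of dilute enzyme to plastic. Gas bubbles and lipid scatter at 405 nm, but detergent and dilution largely remove that scattering, and a steady remainder does not affect a blank-corrected slope. Pefachrome tPA is a small peptide substrate cleaved directly, so we need neither fibrin nor plasminogen. Enzyme inactivated during freeze-drying will go uncounted, which is appropriate for a table reporting active tPA.

We see little risk of material bias in the default, so we keep it. We reconstitute in HEPES-buffered saline, treat with 0.5% Triton X-100 for five minutes, dilute into the linear range in BSA buffer, and add substrate, reading against the identically treated standards.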